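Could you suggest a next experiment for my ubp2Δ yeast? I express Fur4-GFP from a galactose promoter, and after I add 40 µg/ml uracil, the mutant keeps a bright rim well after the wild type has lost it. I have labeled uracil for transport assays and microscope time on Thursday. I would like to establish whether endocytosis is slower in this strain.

Most people would run a cycloheximide chase alone, but the drug blocks detectable Fur4 recycling and can make a sorting mutant look normal. Shut off expression with glucose, then give each strain either uracil, which permits recycling, or 0.1 mg/ml cycloheximide. Follow uptake for two hours, plotting the percentage remaining on a log scale. Slower mutant loss in cycloheximide suggests impaired internalization. A delay only in uracil, as expected for ubp2Δ, suggests increased recycling, although a subtle entry defect remains possible. Verify the block by refeeding carbon-starved vps37Δ cells with and without the drug.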